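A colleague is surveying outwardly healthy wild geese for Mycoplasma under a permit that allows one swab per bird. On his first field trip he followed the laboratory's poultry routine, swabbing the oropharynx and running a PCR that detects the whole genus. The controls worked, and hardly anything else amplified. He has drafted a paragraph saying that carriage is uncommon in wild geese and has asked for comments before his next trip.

The paragraph should be withdrawn, and the next birds should be swabbed in the cloaca. The poultry routine suits organisms that inhabit the airways, whereas goose mycoplasmas are associated with the cloaca and reproductive tract. This holds for healthy wild geese as well as farmed or sick ones. A flock in which roughly three quarters of cloacal swabs would be positive may give only a few percent from the throat. Broad primers and good controls cannot recover DNA that the swab never collected.

I would revise the protocol as follows.

1. Ease a sterile synthetic swab about 1–2 cm into the vent and turn it against the wall, so that it collects lining as well as faeces.
2. Keep it cool in PCR-compatible medium and freeze it the same day at −20 °C or below. These handling details are conventional and have not been optimised.
3. Run the genus-specific 16S rRNA PCR with an internal amplification control to reveal faecal inhibition.
4. Test positives for M. anserisalpingitidis first, as it is the likeliest species, and then for M. anseris, M. anatis and M. cloacale.
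5. Sequence the 16S product of any positive left unidentified, since it may represent an unnamed species.
6. Verify some M. anserisalpingitidis results by partial rpoB sequencing.
7. Report positives over birds tested for each host species and site, keeping the first trip's throat results separate.

The evidence for this preference is modest and comes mostly from shot birds in one region. It is best for greater white-fronted and bean geese and weaker for greylags, so he should rely on the direction more than the size. If permitted, he can check it by swabbing both sites in fresh hunted carcasses and comparing cloaca-only with throat-only positives. For now, his data show only that Mycoplasma DNA was seldom found in the throat.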